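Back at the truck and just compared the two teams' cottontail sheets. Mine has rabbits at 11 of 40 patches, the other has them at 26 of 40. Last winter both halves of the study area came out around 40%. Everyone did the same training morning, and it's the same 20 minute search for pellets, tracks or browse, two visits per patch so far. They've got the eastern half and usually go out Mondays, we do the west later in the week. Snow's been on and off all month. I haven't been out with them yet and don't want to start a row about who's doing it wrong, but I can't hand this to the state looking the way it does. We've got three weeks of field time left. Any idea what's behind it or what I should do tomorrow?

My best bet is snow conditions on the days you each went out. Cottontail sign is much easier to find two to four days after snowfall than just after it's been buried, or after a thaw. With only two visits, a couple of well-timed Mondays could put them at 65% and you at 28% without anyone doing anything wrong.

Tonight, match every visit to the weather record for days since snow, and split the positives into pellets, tracks and browse. If the gap shrinks under similar snow, it's probably timing. If their extras are mostly tracks or browse, you may be accepting different evidence, since squirrel tracks, deer browse and any snowshoe hare sign can pass for cottontail. Also count patches positive on both visits versus just one. Lots of single hits on your side would suggest missed rabbits, perhaps from less time in the thickest cover.

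Call the other lead and say, "Our numbers differ and I wonder if it's the snow. Can we do some patches together?" Tomorrow, if the snow is decent, take six to eight patches, including some of their positives and your blanks. Search each independently for 20 minutes, alternating who goes first since bootprints give clues, then look over the sign together. Finding different sign points to search technique, while naming the same sign differently points to identification. Agreement leaves weather or a real difference.

Use the three weeks for two more visits per patch, at least one by the opposite team, with both teams out on the same days. If time runs short, prioritise the swapped visit. Record snow age, depth and sign type, photograph tracks, and freeze pellets for DNA if hares or another cottontail species overlap. Agree rules for grading each find as certain (say, pellets on new snow, with DNA where needed) or uncertain (weathered pellets, blurred tracks, browse alone).

Keep all the original sheets, and fit an occupancy model with team and snow affecting detection, and east versus west affecting occupancy. If identification is the problem, give each sign type its own true and false detection rates, since mistaken sign inflates occupancy. The certain finds help separate those rates, though with 80 patches you may need to simplify. If the gap survives the swap, it's probably real and you can report it that way.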